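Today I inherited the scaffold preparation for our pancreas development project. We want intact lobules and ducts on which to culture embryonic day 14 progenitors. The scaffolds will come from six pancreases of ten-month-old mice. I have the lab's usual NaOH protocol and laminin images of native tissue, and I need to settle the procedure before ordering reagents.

Will the matrix stand once it is emptied? Embryonic and newborn pancreas can collapse during cell removal, which is why it gets a brief EDC crosslink beforehand. But my donors are ten months old, and their matrix is mature. Only the cells we add later are embryonic, and that has no bearing on how the scaffold survives extraction.

I'll run our usual NaOH protocol without crosslinking. As always, I'll confirm that nuclei and cytoplasm are gone and compare lobules and laminin with the native images before seeding.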